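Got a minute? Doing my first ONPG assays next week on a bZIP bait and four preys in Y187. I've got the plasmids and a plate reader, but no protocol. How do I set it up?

I'd use a freeze-thaw assay in tubes, then read it in the plate. Start with three separate colonies per pair, plus a known positive pair and each construct with the opposite empty vector, since bZIP baits often autoactivate.

1. Make Z buffer (60 mM Na2HPO4, 40 mM NaH2PO4, 10 mM KCl, 1 mM MgSO4, pH 7.0). On the day, dissolve ONPG in some at 4 mg/ml, allowing an hour.
2. Dilute 2 ml of -Leu/-Trp overnight culture into 8 ml YPDA. Grow at 30°C to OD600 0.5 to 0.8 and record it.
3. Pellet 1.5 ml, wash, and resuspend in 300 µl Z buffer.
4. Cycle 100 µl three times between liquid nitrogen and 37°C, a minute each.
5. Add 700 µl Z buffer containing 0.27% beta-mercaptoethanol, then 160 µl ONPG. Incubate at 30°C with a cell-free blank.
6. Once yellow (minutes to hours), add 400 µl 1 M sodium carbonate and note the time.
7. Spin for 10 minutes and read 200 µl at 420 nm.

Units are 1000 × blanked A420 / (minutes × 0.5 ml × OD600), with both readings corrected to a 1 cm path.

Practise on the positive control first to learn the timing. If your pairs stay pale, switch to the more sensitive substrate CPRG. Before calling a prey negative, score 50 to 100 colonies by X-gal filter lift beside the empty-vector controls, since a real pair may turn on the reporter in only a minority of colonies.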